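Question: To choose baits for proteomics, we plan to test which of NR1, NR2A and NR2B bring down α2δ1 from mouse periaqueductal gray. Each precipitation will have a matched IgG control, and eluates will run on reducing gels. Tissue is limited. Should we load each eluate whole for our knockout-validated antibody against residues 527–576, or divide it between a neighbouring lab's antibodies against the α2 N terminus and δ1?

Best answer: Most people would worry first about sticky beads, but your IgG controls cover that.

My concern is that the first option judges three differently partnered populations through one binding site. A probe reports only the sites it can reach, so a population with that site covered seems absent. Electron microscopists meet this with the HIV envelope protein: certain antibody fragments appear on lone subunits but not on closed three-part assemblies, probably because adjacent subunits hide their target.

Your gel will separate the partners, but each bait may select α2δ1 carrying different modifications, and those stay attached. If one obscures residues 527–576, you will discard a perfectly good bait.

Divide the eluates. In this tissue, the internal antibody can detect α2δ1 in the input and with NR2A while essentially missing it with NR1 and NR2B. The evidence is limited, and differing glycosylation is only a possible explanation, but knockout validation cannot exclude the problem.

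Run replicate gradient gels, each with input and IgG lanes, and transfer to 0.2 µm PVDF to retain the small δ1 chain. Use the N-terminal antibody as your main probe, looking at 140–150 kDa, and δ1 as confirmation. Keep every bait for which both signals reproducibly exceed IgG, and drop one only if all probes are negative despite good bait capture.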